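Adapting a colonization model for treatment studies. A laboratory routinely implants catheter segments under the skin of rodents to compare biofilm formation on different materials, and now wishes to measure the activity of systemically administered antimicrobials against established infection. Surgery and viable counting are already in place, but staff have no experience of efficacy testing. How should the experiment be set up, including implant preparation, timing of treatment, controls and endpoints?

Keep the existing surgery and counting methods, but split the segments lengthwise and implant them with the opened lumen facing down against the tissue. Intact tubes suit colonization work, but have no flow and plug with tissue and immune cells, which can shelter bacteria and make an active drug look ineffective. Standardize on one material and strain, and add a group killed when treatment starts. That baseline distinguishes killing from merely preventing growth. First obtain approval for the dosing, and run a small pilot to confirm that the untreated burden remains stable throughout the planned study and that a reference drug lowers it. The benefit of splitting is uncertain and may vary by drug, so ideally include intact segments for comparison.

Cut sterile catheter into 1 cm segments, split them evenly, optionally condition them overnight in serum, and colonize them in one batch. For staphylococci, a reasonable start is two to four hours at 37 °C in about 10^6 CFU/mL, followed by rinsing. Count three to five segments immediately to verify the starting load. Inoculating after implantation better mimics perioperative contamination, but tends to be more variable.

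Start treatment about three days after implantation, or at seven days for a tougher test of mature biofilm, since dosing within hours mainly measures prophylaxis. Treat for five to seven days, choosing a dose and interval that approximate human unbound exposure, because rodents clear many drugs faster. Randomize animals to baseline, vehicle, test drug and an active comparator, such as a rifampicin combination for staphylococci. Six to eight per group is typical, refined using the pilot variance. Multiple implants in one animal should be averaged, as the animal is the experimental unit.

Harvest after drug levels have fallen, commonly 24 hours after the last dose and longer for persistent drugs. Note orientation and any plugging, rinse each segment, flush the channel with the recovery fluid, sonicate and vortex, then count blind. The primary endpoint is log10 CFU per implant against both vehicle and baseline, with the detection limit stated. Count surrounding tissue separately, and record weight and wound scores against predefined humane endpoints.

Watch for drug carryover, which shows as fewer colonies than expected on the least diluted plates and is reduced by washing the suspension. Test survivors for resistance, and if the aim is cure, culture the implants in broth and add a group left a week off treatment to detect relapse. Success on opened segments does not show that a drug would clear a closed device.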